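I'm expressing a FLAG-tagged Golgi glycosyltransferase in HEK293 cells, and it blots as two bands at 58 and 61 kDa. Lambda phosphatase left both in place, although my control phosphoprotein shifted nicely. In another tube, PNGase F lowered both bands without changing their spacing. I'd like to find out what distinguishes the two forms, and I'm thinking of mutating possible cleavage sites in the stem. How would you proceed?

Before making mutants, give one sample both enzymes. A doublet can survive each digest separately yet collapse with the two together, perhaps because glycans mask the shift or the phosphate is inaccessible. Your control proves only that the phosphatase was active.

Denature lysate without phosphatase inhibitors, counter the SDS with NP-40, and digest with PNGase F. Split it, add phosphatase buffer and manganese to both halves, and incubate one with lambda phosphatase. Blot them side by side. If the pair becomes one band carrying roughly the combined signal, phosphorylation probably explains it.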